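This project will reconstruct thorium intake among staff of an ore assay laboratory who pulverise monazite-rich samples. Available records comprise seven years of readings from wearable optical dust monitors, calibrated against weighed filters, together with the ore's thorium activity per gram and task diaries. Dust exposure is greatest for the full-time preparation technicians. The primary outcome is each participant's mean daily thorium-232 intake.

**Air estimates.** We will verify the monitors' response and reference samplers' efficiency at the measured particle size. Activity concentrations will be averaged arithmetically by task, reviewing groups with geometric standard deviations of at least 2.5. We will multiply by hours and 1.2 or 1.7 m³/h, according to observed workload.

**Principal check.** Dust readings can understate personal intake severalfold, so long-serving preparation technicians will undergo bioassay wherever predicted signals exceed detection limits and background. They and unexposed controls will provide repeated 24-hour urines for ICP-MS. Exhaled thoron will be added where expected lung burdens reach roughly 10–30 Bq.

**Calculation.** Intake in Bq/day will equal the background-corrected measurement divided by the current ICRP prediction for 1 Bq/day over the individual's exposure. We will assume Type S absorption and nose breathing, then vary size, breathing route and dissolution rate.

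**Interpretation.** Comparisons will cover matching periods. Persistent disagreement will trigger review of sampling, grouping and respirator use, followed by individual reassessment. Because it is unknown whether corrected air data will agree, we will apply no blanket factor. Low-dose participants will retain corrected air estimates.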